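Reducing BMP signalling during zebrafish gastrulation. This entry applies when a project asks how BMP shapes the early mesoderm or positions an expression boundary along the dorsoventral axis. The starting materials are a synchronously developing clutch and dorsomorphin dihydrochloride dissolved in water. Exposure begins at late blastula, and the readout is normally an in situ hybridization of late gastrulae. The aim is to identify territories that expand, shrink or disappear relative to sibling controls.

Always remove chorions before this treatment. Dosing intact embryos saves work, but it is reported to give far weaker dorsalization at 10 μM and can hide a real requirement for BMP.

1. Store 10 mM aqueous stock at −80°C, in aliquots to avoid repeated thawing.
2. Coat dishes with 1% agarose in E3 to prevent sticking and tearing. Use a thin layer or pre-equilibrate it with drug, since agarose otherwise dilutes the dose.
3. **Dechorionate at about 3 hours in 0.5 mg/mL pronase.** Include controls so that handling is matched. Stop when gentle swirling collapses the first chorions, because prolonged digestion harms embryos.
4. Wash three times in E3 to clear the enzyme. The embryos are now delicate, so keep them submerged, use a wide, fire-polished glass pipette and carry spares.
5. At sphere to dome (4–4.3 hours), place about 30 embryos in 5 mL of E3 with 5 μL of stock, or water for controls. Minimize carryover to maintain 10 μM.
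6. Incubate at 28°C, protected from light. Stage by morphology so that groups are comparable. Mesodermal territories are conveniently examined at 85% epiboly.
7. Set a few siblings aside. Preserve the rest in 4% paraformaldehyde overnight at 4°C, wash them and store them in methanol.
8. Verify moderate dorsalization before interpreting other probes. Dorsal aldh1a2 should spread ventrally and ventral cyp26a1 should vanish, disregarding its marginal and anterior neural domains. Live siblings should show elongation during early somitogenesis and abnormal tails at one day.
9. After a weak result, confirm that step 3 preceded dosing before increasing the concentration, since higher doses are less specific.

The handling precautions are customary practice. Step 3 rests on an unquantified observation from a single laboratory, and the presumed barrier has not been demonstrated. For other formulations, or if chorions must stay on, compare intact and dechorionated clutchmates, each with drug and vehicle.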